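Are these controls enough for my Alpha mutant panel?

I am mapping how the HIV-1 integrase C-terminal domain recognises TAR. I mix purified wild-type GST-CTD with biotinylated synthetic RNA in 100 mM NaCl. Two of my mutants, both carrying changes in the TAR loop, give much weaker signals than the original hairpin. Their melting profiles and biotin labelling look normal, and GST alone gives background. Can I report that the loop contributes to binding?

Yes, provided the difference holds across a titration. The extra concern in this field arises when someone mutates integrase residues such as K264/K266 or R269/K273 and blames a viral phenotype on lost RNA binding. Those changes also weaken binding to INI1/SMARCB1, so that partner has to be measured too. Your substitutions are in the RNA, your protein is wild type, and your claim is about binding between two purified components. An INI1 experiment would add nothing to that claim.

Finish the analysis in the ordinary way. Titrate each hairpin and compare them below saturation, staying clear of the high concentrations at which the Alpha signal falls again. Subtract background, normalise to the original TAR, and show the variation between independent experiments. It is also useful to compete labelled TAR with each unlabelled variant, since a weaker binder should compete less effectively regardless of how it sits on the beads.

If those agree, write that the altered loop positions contribute to CTD binding under your conditions, through either direct contact or local RNA shape.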